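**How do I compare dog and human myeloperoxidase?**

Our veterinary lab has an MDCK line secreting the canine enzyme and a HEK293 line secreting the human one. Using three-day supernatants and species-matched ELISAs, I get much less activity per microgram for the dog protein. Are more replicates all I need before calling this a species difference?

**Best answer:** Regrow both lines with catalase present throughout secretion. Culture-generated hydrogen peroxide ruins myeloperoxidase that ELISAs go on counting, and exposure depends on the line, so replicates could just repeat an artifact.

Begin around 0.5 µM, refresh daily, and find a shared dose where both ratios flatten out. Include untreated dishes to check that the canine enzyme is rescued. Spike harvests with 50 nM catalase, then immobilize the myeloperoxidase with suitable antibodies and rinse, or catalase will remove your substrate peroxide. Suspect the proteins themselves only if the gap remains.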